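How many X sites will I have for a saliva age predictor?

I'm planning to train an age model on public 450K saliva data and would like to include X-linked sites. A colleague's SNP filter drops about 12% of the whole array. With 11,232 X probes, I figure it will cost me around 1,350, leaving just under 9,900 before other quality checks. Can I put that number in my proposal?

Best answer: No, because that multiplication assumes that the list treats X like the autosomes. The real loss could be zero. Chen's 2013 polymorphic list, a common default, includes neither sex chromosome.

Get your colleague's file, look up its distinct probe IDs in the manifest, and make a frequency table of the chromosome column. If X is absent, your model would be free to train on X probes whose signal reflects genotype.

In that case, switch to an up-to-date annotation and make the same table to confirm coverage. Prefer one that considers the extension site and final five probe bases. Using minor allele frequency above 1%, budget for around 150–180 X probes, or 1–2%. Different annotations disagree somewhat, and none gives a definitive count of affected probes.

Budget separately for cross-reactivity, which flags about 800–1,300 on X. Chen's list for that does include X and Y. Subtract the union of the two sets from 11,232, and quote the result with the variant release and frequency cutoff.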